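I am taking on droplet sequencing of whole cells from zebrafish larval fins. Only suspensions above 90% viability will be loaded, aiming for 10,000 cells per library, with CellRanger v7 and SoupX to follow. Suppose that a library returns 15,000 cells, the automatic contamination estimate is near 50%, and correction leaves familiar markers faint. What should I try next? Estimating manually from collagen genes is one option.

Most people would first blame a dying suspension, but the viability requirement makes that a poor leading explanation.

What stands out is a yield half as large again as the target, with every member of it feeding the background calculation. A population padded with items that contain only background will tend to seem heavily contaminated, whichever indicator I measure.

Switching to collagen genes would leave my 5,000 doubtful barcodes in the calculation, so I might confirm an exaggerated figure and still lose real expression. In fly pupal material, surplus low-UMI calls can inflate SoupX's estimate severalfold, probably because many are empty droplets. I can only suspect the same in fins.

My next move, then, is to test CellRanger's calls. I'll look for a second, low peak in the log UMI histogram. If it is there, I'll set `--force-cells=12000`, or higher if needed to keep part of it in view. I'll place the threshold in that library's valley and remove the barcodes below, after checking that they aren't small cells with their own markers. Then I'll recluster and repeat `autoEstCont` with the whole raw matrix. If overcalling is responsible, the estimate should fall and stay down at several nearby caps.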